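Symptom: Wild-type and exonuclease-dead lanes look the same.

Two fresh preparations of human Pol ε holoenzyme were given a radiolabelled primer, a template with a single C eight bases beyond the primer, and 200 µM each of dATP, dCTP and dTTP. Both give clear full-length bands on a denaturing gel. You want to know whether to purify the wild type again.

Change the template first. Healthy Pol ε can read through C about as well as exonuclease-dead enzyme, usually by adding A. Switch to a unique A, G or T and leave out its partner nucleotide. Keep the other dNTPs at 200 µM and DNA several hundred times above enzyme, then compare 100 × full-length / (full-length + stalled) at matched polymerase activity. Wild type should now score lower. Not every laboratory sees this pattern, so verify it on your templates, and test mismatch excision without dNTPs before discarding the preparation.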